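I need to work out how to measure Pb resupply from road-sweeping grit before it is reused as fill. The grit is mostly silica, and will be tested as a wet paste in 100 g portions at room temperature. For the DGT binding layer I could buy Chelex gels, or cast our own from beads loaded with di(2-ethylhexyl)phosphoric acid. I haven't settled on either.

I should ask what each binder leaves behind when it captures an ion. In a small, unstirred sample, that by-product stays near the solids and may leach them, inflating their apparent ability to supply metal.

Our beads would leave protons. The same extractant is in TK100, whose soil Pb values exceed those from Chelex by about three to ten times, probably through acidification. I can only suspect this for homemade gels on grit, but silica buffers poorly, and I might condemn usable fill.

I'll buy Chelex and calculate R from its 24-hour DGT concentration divided by porewater Pb. If we want our own gels later, I'll first run them beside Chelex on identical pastes, looking for excess Pb and a pH drop at the face. Until then, their Pb readings count only as upper bounds.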